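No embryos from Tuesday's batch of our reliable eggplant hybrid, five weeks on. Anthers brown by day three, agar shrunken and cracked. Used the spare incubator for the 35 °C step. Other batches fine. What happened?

The plates almost certainly dried out in the spare incubator, and it may also have run hot. Cracked, shrunken agar means heavy water loss, and with your other batches fine, the donors and protocol are unlikely culprits.

1. Drying is the likeliest cause, especially if the spare is fan driven or the seals split in the heat. Pour deeper plates, double wrap them, and keep them in a lidded box with damp sterile paper, away from the fan.
2. Overheating could have added to it, since browning by day three suggests early death. The display may be wrong or the thermostat may overshoot, so adjust it against an independent thermometer and keep plates off the heated floor.

To separate the two, run the spare for three days with a temperature logger and two weighed, sealed plates of medium, one boxed and one exposed. Put a third in your usual incubator. Extra weight loss at a steady 35 °C points to drying, and the boxed plate shows whether the fix works. Peaks above about 37 °C mean the temperature needs attention too.

I'd write off this batch and replate now using the usual incubator, splitting a later batch between the two before trusting the spare. Strip any fruit from the donors to keep good buds coming.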